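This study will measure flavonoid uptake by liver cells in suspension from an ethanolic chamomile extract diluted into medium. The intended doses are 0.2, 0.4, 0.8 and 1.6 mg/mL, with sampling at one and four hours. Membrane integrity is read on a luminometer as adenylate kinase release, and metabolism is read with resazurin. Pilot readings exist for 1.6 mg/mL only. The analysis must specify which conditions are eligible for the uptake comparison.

Eligibility will be decided from leakage measured at each dose and time. The pilot is insufficient because damaging constituents may come out of solution at high concentrations, leaving intermediate doses the most harmful.

Seven twofold concentrations from 0.025 to 1.6 mg/mL will be run together with matched ethanol. Release will be expressed as 100 × (treated − vehicle) / (full lysis − vehicle). At each time, the lowest concentration exceeding 10% will be excluded along with every higher one, regardless of resazurin signal or apparent recovery. Failure at 0.025 mg/mL will prompt further dilution.

Solubility will be assessed without cells from absorbance at 370 nm before and after brief, low-speed centrifugation. Loss is 100 × (before − after) / before, and an increase with dose will be reported as precipitation. Lysate spiked with each concentration will reveal enzyme inhibition or light quenching. Leakage will also be verified in the uptake incubations.

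Support for a bell-shaped response is limited and comes from a different cell type and assay, so no curve shape or threshold dose will be assumed.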